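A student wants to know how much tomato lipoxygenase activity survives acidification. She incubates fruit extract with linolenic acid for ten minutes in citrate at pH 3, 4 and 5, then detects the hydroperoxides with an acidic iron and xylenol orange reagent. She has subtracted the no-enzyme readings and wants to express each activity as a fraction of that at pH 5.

Most people would simply divide the corrected absorbances. But each signal is S = kC, where C is concentration and k is the assay's response, so S₃/S₅ = (k₃/k₅)(C₃/C₅). The responses need not cancel, because even with excess reagent acid, k tends to rise with the citrate's pH. That would exaggerate the loss on acidification. Obtain each k from the linear slope of hydroperoxide standards and a blank in that exact reaction buffer. The surviving fraction is then (S₃/k₃)/(S₅/k₅), and likewise for pH 4. Evidence on these slopes is too sparse to justify borrowing values.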